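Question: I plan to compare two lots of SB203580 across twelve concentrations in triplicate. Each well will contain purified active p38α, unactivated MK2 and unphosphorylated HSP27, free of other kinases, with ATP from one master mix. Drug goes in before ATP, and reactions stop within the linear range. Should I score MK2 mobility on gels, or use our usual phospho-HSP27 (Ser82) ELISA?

Best answer: ATP competition affects this inhibitor's apparent potency, but your shared mix makes that equal for both lots. The ELISA does measure an event two steps from the target, and such signals can outlast inhibition if something else produces them. That is probably why phospho-HSP27 can persist in Rothmund–Thomson fibroblasts with p38 blocked, so that inhibition there needs confirming by loss of the upper MK2 band.

Your wells, however, contain no other kinase, and the HSP27 starts without phosphate. Any Ser82 signal above background must therefore come through p38 and MK2.

Use the ELISA, which suits this many samples and is easier to quantify. Put both lots on one plate with your ordinary blanks and vehicle wells, fit the curves, and compare their IC50 values.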